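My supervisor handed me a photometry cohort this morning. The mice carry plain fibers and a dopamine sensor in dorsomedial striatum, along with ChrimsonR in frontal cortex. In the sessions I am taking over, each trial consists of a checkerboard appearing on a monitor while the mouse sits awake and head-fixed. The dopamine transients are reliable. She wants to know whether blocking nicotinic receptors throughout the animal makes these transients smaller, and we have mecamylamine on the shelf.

The first thing to settle is what triggers the dopamine, because that decides whether an injection is a fair test. When release is driven by optogenetic stimulation of cortical terminals, systemic mecamylamine can leave it intact despite a substantial nicotinic component. That experiment calls for infusion at the recording site through an optofluid cannula.

These mice express an opsin, but my trials use only a picture on a monitor. Visually evoked dopamine is sensitive to systemic mecamylamine, and my supervisor is asking about block in the whole animal. I will inject intraperitoneally and use the existing fibers.

1. I will record a baseline block of checkerboard trials, fixing the contrast, duration and spacing for the rest of the experiment.
2. I will give 10 mg/kg mecamylamine, freshly prepared in sterile saline, under our approved protocol. I will watch for peripheral effects and will not go higher.
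3. After a fixed absorption interval, I will repeat the block with the same photometry settings.
4. Each mouse will also get an equal volume of saline on a different day, with the order counterbalanced. That will account for handling, habituation and signal rundown.
5. I will measure the peak within two seconds of checkerboard onset. If I z-score, both blocks will share a mean and standard deviation, so that rescaling cannot conceal a change.
6. I will calculate 100 × post-injection peak / baseline peak and compare drug with saline within each mouse.

A loss of around half or somewhat more would be unsurprising, although I need to measure it for this stimulus. If the drop exceeds that with saline, I will report that systemic mecamylamine reduces the visual dopamine response. I will not assign the receptors to the striatum, since the drug reaches many sites. Her question does not require their location, so I can book the rig now.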